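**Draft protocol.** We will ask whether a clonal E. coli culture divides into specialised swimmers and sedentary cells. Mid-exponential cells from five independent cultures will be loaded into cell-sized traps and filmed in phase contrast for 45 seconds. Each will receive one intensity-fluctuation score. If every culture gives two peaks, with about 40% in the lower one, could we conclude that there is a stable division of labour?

**Comments.** The draft infers lasting identities from a single summary of each individual. Where individuals take turns in two states, such summaries can form two groups even though membership keeps changing. Agreement between replicates cannot expose this, since each repeats the same error.

In tight traps, motile bacteria alternate between vigorous motion and prolonged slow spells. Your lower peak would therefore mix any sedentary cells with swimmers filmed during a lull, and you could announce a specialised class that barely exists. The claim needs cells that stay slow, counted separately from time spent slow.

1. Record for several minutes, and compute the intensity's standard deviation in sliding 5-second windows, relative to an empty trap.
2. Pool the windows, weighting cells equally. If there are two modes, place the threshold where two fitted, weighted Gaussians cross.
3. Find each cell's share of windows below threshold. Provisionally call those above 0.9 persistently slow, those below 0.1 persistently fast, and the rest switching.
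4. Repeat on truncated recordings. If the persistently slow fraction is still falling at full length, report it as an upper bound and record longer.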